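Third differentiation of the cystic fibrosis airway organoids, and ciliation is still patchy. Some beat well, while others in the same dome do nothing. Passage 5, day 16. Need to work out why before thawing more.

My best bet is uneven commitment to the ciliated fate, made more obvious by looking early. Day 16 is short of the 21 to 28 days ciliation often needs, and good beating in the same dome argues against bad medium or the CF genotype itself. I'll hold off thawing and use these cultures to find out.

First I'll film about 30 organoids at 37°C, focusing through each and noting size, position and whether it has a lumen. Then I'll fix a well and stain for acetylated tubulin, FOXJ1, KRT5 and MUC5AC. FOXJ1 without cilia means they need more time. Mostly basal or secretory cells without FOXJ1 means they haven't committed. Full cilia in still organoids points to thick CF mucus pinning them, in which case opening a few and rinsing in warm medium should reveal beating.

For poor commitment, I'll check that Noggin and A83-01 are out, then split the remaining wells between current medium, 10 µM DAPT, and DAPT plus 10 ng/mL BMP4. Notch inhibition favours ciliated over secretory cells, and BMP4 helps them leave the basal state. I'll feed every two days and score the fraction beating now and at days 23 and 30.

If the quiet ones are mainly large, solid or central, crowding and diffusion are the next suspects. The fix is evenly sized fragments, seeded sparsely in 15 to 20 µL domes, with differentiation starting once lumens appear. If this line is nasal, it may stay solid anyway, leaving little room for cilia. In that case I'll try opening the lumens with four days in growth-factor-free Advanced DMEM/F-12 before the next differentiation, alongside a direct switch because it doesn't help in every lab. If they stay basal regardless of position or treatment, some clones may have lost potential. That's less likely at passage 5, but it would justify thawing a passage 2 or 3 vial alongside a healthy control.

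My fallback is four weeks at air-liquid interface on Transwells, where I can wash the mucus off. I'll also keep untreated wells for any CFTR assays, since DAPT depletes the secretory cells that carry much of the CFTR.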